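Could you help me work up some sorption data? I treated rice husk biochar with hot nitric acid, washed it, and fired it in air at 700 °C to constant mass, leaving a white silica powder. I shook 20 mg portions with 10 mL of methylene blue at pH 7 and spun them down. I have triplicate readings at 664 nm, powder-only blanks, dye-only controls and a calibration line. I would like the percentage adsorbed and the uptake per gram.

Your readings at 664 nm are enough for both. Nitric acid treatment causes trouble when the oxidized carbon itself goes into the assay, because it can release brown fragments that seem to bind dye in solution and push its band to longer wavelengths. You burned that carbon away after the acid step. The white silica has no such fragments to release, so proceed as usual.

Subtract the powder-only blank from each test reading and convert to concentration, staying within the linear part of your calibration. Call that residual concentration Cf. Convert the dye-only control as well and call it C0, which allows for dye lost to the tube walls.

The percentage adsorbed is 100 × (C0 − Cf)/C0. Uptake in mg/g is (C0 − Cf) × V/m, with concentrations in mg/L, V equal to 0.010 L and m equal to 0.020 g.

Work out each replicate separately and give the mean and standard deviation. State the starting concentration, pH and contact time too, since the uptake applies to those conditions and need not be the maximum capacity.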